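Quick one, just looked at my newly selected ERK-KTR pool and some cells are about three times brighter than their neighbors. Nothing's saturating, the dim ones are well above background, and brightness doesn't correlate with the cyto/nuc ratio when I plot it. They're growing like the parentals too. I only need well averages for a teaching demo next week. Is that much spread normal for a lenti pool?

Yes, a threefold spread is normal, and fairly tight for a lentiviral pool. Cells differ in how many copies they carry and where those landed, and selection only requires enough expression to survive.

You've already checked what matters: the signal is in range, growth is normal and the ratio doesn't depend on brightness. Use the pool as it is, with no sorting or cloning. For the demo, calculate the cyto/nuc ratio per cell and then average per well, so bright cells don't get extra weight, and freeze a few vials now while the pool is at low passage.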